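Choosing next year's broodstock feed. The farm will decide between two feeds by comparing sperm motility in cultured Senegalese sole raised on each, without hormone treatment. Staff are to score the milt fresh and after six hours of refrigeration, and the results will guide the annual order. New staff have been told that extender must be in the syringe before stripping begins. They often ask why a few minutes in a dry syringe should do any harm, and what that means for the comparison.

Milt from these fish has lower motility when collected dry and diluted minutes later, and fewer samples keep any motile sperm in the refrigerator. The likely reason is that undiluted urine changes osmolality and pH, triggering the sperm's brief swim too soon. Dry handling or traces of seawater could be responsible instead. Drawing straight into extender helps whichever is right, and it keeps handling losses from muddying the feed comparison.

1. Load every 1 ml syringe with 200 µl of modified Leibovitz medium before catching fish. This is the step that matters most, because it removes the undiluted wait.

2. Arrange spare males from both feeds, since some will give too little usable milt. Alternate between feeds so that neither is always sampled last.

3. Anaesthetize each male with 60 mg/l MS-222. Massage the testes gently and press along the sperm ducts to bring milt to the pore.

4. Draw 50 µl directly into the medium, for a 1:4 ratio. Take any urine with it, as it is almost impossible to avoid. Treat clean-looking milt identically, because it cannot be assumed safe to wait.

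5. Put the syringe over ice and aim to read it within 30 minutes. Motility falls within 6 hours even in extender, so keep the interval alike for both groups.

6. Activate 1 µl with 19 µl of seawater and score immediately, before the sperm stop. About a third moving is typical of samples with any motility. Reject nearly or wholly immotile milt for breeding, but record its score so that neither feed is flattered.

7. Hold the samples at 4°C and score again at six hours to measure how well they keep.

8. Compare the feeds at both times, with zeros included, and base the order on these readings from milt drawn straight into medium.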